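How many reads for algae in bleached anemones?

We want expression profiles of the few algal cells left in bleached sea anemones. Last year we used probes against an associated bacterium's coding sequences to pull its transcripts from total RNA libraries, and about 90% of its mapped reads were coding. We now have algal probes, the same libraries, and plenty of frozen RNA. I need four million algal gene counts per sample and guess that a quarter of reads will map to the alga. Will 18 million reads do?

That order could leave you with about one million counts, making weakly expressed genes look absent. Bacterial success does not predict eukaryotic capture, which can retain heavy multimapping rRNA. From total RNA, budget for only 20-30% of algal reads being countable, using the low end for your scarce cells.

Go back to the frozen RNA, poly(A)-select an aliquot, and capture from that library. Expect roughly half of the mapped reads to count. Keep total RNA for the bacterium and any transcripts without tails.

Required reads equal desired counts / (target-mapped fraction × coding fraction). With your guess, that is 4 million / (0.25 × 0.20) = 80 million from total RNA, or about 36 million at a coding fraction of 0.45 after selection. Selection may improve the mapped fraction too. Add an allowance for duplicates.

Labs report mixed results, so try your palest anemone first. Map against animal, alga, and bacterium together, retaining multimappers so that repeated rRNA loci stay visible. Measure both fractions and the rRNA share, then recalculate.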